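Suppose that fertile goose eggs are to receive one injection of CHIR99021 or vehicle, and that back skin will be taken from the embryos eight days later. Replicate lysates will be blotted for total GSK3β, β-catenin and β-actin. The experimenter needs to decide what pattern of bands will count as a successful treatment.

Although CHIR99021 is an inhibitor of kinase activity, it also lowers the total GSK3β signal in this tissue at eight days, for unknown reasons. Demanding equal bands can therefore discard properly treated embryos. Demanding a fall is also unsound, since the signal later recovers or overshoots. Divide each target's signal by β-actin, never by GSK3β, and compare with vehicle. Try raised β-catenin as the criterion, because GSK3 normally marks it for destruction. If the rise stands clear of the vehicle replicates' variation, accept the treatment whatever total GSK3β shows.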